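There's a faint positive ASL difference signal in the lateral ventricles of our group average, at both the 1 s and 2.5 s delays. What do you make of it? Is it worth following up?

It is most likely choroid plexus perfusion, spread across the ventricles by limited resolution and group averaging. That is a normal finding. Its presence at 1 s favors the plexus or blur from nearby tissue, because signal in the CSF itself builds slowly. I would give it an afternoon of checks, and more only if the plexus or CSF interests you.

The candidates, in order, are these:

1. Plexus signal should be strongest in the atria and along the floor of the ventricular bodies, and absent from the frontal horn tips. Mask it on each person's T1, with a margin of one ASL voxel.

2. Spillover from the caudate and thalamus should hug the walls and follow the gray matter time course. Smoothing, imperfect normalization and through-plane blur in 3D readouts all contribute, so measure in unsmoothed native space.

3. Labeled water does enter the CSF, and its long T1 preserves the signal. It can contribute at routine delays, especially beside the plexus, and should be greater at 2.5 s than at 1 s. An early peak that fades quickly suggests blood in nearby arteries instead.

4. A subtraction artifact can arise because even slight motion or instability in CSF leaves a residual. Look for a few subjects driving the mean or an offset outside the brain. Remove bad pairs, and make sure you subtract before taking any absolute value, since rectified noise is always positive.

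The quickest test is to extract signed difference values for each subject from the plexus, the adjacent gray matter, and an eroded frontal horn region well clear of both. People with large ventricles give the cleanest answer. If the frontal horn signal vanishes, you have blur and signal in or around the plexus, and can carry on. Just keep the plexus out of periventricular regions, and include a CSF term in any partial volume regression, since assuming zero CSF signal inflates neighboring gray matter and plexus values. That coefficient also absorbs arterial signal, so it isn't a measure of exchange.

If the frontal horn signal survives and grows with delay, a small pilot is reasonable. Two delays can't establish exchange, so use an echo time of about 1.3 to 1.8 s to isolate CSF, delays out to 4 s or more, and a run with labeling switched off.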